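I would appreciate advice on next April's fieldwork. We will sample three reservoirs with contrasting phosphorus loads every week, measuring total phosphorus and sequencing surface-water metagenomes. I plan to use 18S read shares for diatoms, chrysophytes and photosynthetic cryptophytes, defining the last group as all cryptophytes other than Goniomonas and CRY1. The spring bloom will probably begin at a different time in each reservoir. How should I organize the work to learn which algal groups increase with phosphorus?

Put aside a Lugol-preserved bottle with every metagenome sample, so that you can count the cryptophytes that actually contain plastids. In prebloom surface water, these can be nearly missing even though most cryptophyte reads carry the names of mainly photosynthetic genera. Meanwhile, cells that bind a cryptophyte probe but lack a visible plastid can outnumber all other eukaryotes, with few belonging to CRY1. Your definition therefore needs checking, especially when the reservoirs will be at different stages of the bloom.

Store the bottles away from light. Settle a known volume from each, count the plastid-bearing cryptophytes, and measure their dimensions. Sum their cell volumes and divide by the volume of water examined to obtain biovolume. Count the diatoms and chrysophytes too, to provide a common denominator.

Next, test the reads in each reservoir separately, since agreement in one need not carry over to another. Use six to eight dates extending from before its bloom to afterward, sampling beyond April if necessary. Express the counted cryptophytes and the filtered reads as shares of the same three groups over the same size range, and see whether they rise and fall together. A mismatch tells you against using the reads, without telling you its cause.

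If you also want numbers for the plastid-free cells, fix an extra aliquot with Lugol, formaldehyde and thiosulfate. Transfer it onto 0.8 µm filters within 24 hours and hold these at −20 °C. Perform CARD-FISH with the general probe CryptoB and the CRY1 probe Cry1-652, inspect positive cells for plastids, and divide each category by the count of DAPI-stained eukaryotes.

Where reads follow counts, they can supply relative abundance with periodic microscopy. Any series lacking counts should be labeled "cryptophyte 18S relative abundance." Your phosphorus analysis needs one consistent measure, so use counted biovolume at all three reservoirs unless the reads pass at every one.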